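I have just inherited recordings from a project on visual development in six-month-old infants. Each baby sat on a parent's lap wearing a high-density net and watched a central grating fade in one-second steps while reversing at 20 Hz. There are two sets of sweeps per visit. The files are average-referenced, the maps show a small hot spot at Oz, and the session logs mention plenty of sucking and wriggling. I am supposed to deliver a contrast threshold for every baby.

What I need is detectability at faint contrasts, so noise matters as much as amplitude. The current reference can carry jaw and movement artifacts into Oz while barely touching shared posterior background. With such a compact peak, a local reference could remove proportionally more noise than response.

I'll repair bad channels first, since one would contaminate a small reference badly. Then I'll subtract the mean of the sensors at Oz, O1, O2, POz and Iz throughout. Oz becomes 0.8 times its difference from its neighbors' mean, roughly a Laplacian. Fewer microvolts won't worry me. I mustn't pool those five waveforms afterward, because they sum to zero.

For each step I'll average trials, transform, and express the 20 Hz amplitude as a z-score against 13–18 and 22–27 Hz. I'll choose each baby's best electrode over the stronger half. Heading toward faint contrasts, I'll mark the last nonsignificant step preceded by at least three of four above 2.33.

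Support for this comes from adults, so I'll compare z-scores, missing thresholds and ICC(3,1) under both references. Even repeatable values won't establish what babies perceive.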